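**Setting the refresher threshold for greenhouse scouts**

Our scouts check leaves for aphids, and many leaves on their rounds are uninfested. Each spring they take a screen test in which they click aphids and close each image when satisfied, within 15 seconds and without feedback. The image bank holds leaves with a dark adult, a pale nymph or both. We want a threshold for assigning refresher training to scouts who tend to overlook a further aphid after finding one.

1. **Tell scouts that a leaf may be empty.** Use "Each leaf has zero, one or two aphids. Click any you see, then close the image." This step matters most. Describing the bank as "one or two per leaf" makes scouts persist until their first find. Lone-aphid accuracy rises while accuracy on pairs hardly changes, so a persistent scout could be sent for needless training.

2. **Make the rest of the test agree.** Add uninfested leaves so that nobody is misled, let images close without a click, and remove guarantees from spoken briefings. Do not rely on brief practice with feedback to undo a promise, because its influence can last through a long session.

3. **Build matched images.** Make two copies of every two-aphid leaf, replacing the adult with a blemish in one and the nymph in the other. Spread the versions across blocks. Matching keeps leaf difficulty from distorting the comparison.

4. **Score each scout.** The subsequent search miss score is P(adult found alone) × P(nymph found alone) − P(both found on two-aphid leaves). The product represents independent detection, and anything that raises it alone makes the score look worse.

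5. **Pilot before fixing a threshold.** Compare total search times for single-aphid hits and misses, assigning timeouts 15 seconds. Misses that cluster at the limit, especially alongside false clicks, suggest that scouts still feel obliged to find something. Revise the wording and interface if that happens.

6. **Set the threshold under the final instructions.** Do not borrow one from a test that promised an aphid. Wording may change scores severalfold, although the evidence is limited and does not come from working scouts. No wording removes expectations entirely.

7. **Review the components before assigning training.** File the exact instructions with separate single-aphid and two-aphid accuracies. A score that rose only because the baseline improved does not show that the scout is missing more second aphids.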